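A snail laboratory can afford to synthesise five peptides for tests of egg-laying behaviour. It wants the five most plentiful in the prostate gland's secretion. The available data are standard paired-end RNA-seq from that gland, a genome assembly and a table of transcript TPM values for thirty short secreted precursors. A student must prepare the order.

**Why might ordering the top five waste money?**

TPM includes untranslated sequence. A long, heavily covered 3′ untranslated region can promote a gene whose peptide is barely made.

**What should decide the order?**

Align to the genome, divide the bases aligned between each precursor's start and stop codons by that coding length, and rank these depths, scaled to each library's total coding depth.

**What needs checking before purchase?**

View each finalist's coverage and confirm that reads cross the mature peptide. Seek confirmation by mass spectrometry, because RNA only approximates secretion.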